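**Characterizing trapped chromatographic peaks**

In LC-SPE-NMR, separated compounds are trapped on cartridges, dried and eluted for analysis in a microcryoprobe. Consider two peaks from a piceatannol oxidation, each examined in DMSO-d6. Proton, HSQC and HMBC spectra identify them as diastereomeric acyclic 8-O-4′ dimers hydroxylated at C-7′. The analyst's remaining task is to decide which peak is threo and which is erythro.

Base the decision on carbon shifts. In this solvent, both isomers have H-7′/H-8′ couplings near 6 Hz and uninformative ROEs, whatever the probe, probably because bond rotation averages them. Acquire matched HSQC spectra, narrowing the carbon window and adding increments to resolve a few tenths of a ppm. Provisionally call the compound threo whose C-7′ and C-8′ both lie about 0.5–1 ppm further downfield. Then trap fresh portions for acetone-d6, where its H-8′ doublet should be the wider by roughly 1 Hz. If the criteria conflict, the assignment remains tentative.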